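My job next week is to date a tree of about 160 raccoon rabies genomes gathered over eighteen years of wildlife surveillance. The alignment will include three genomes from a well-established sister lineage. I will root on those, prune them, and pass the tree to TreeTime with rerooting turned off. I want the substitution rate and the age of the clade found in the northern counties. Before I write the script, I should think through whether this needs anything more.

The sister lineage is the detail that matters, because it settles the root before TreeTime sees a single date.

The trouble I know of arises when TreeTime, or rtt ahead of node.dating, has to choose a root by root-to-tip regression. On simulated strict-clock trees from constant-size populations, they then fail diagnostics roughly 20-40% of the time, because they misplace it. If I had only an unrooted tree, I would use BactDating, treedater or LSD.

My script never asks for that search. Given the correct root on those same trees, TreeTime passes about as often as the other programs. That holds even when it estimates the rate itself, so I need not borrow a rate from elsewhere. Rooting gives me no reason to change software.

I will keep `--keep-root` in the command and confirm that the basal split survives pruning. Then I will run the posterior predictive and residual checks that any dated tree needs, using pseudo-posterior trees for the residuals. I am going ahead with TreeTime as planned.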